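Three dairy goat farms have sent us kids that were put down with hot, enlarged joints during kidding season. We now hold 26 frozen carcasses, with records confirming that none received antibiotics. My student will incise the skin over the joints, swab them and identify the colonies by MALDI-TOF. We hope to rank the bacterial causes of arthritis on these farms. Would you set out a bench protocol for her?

A culture taken through the skin of a thawed carcass can contain bacteria from both the skin and the joint, and identifying a colony does not tell you where it came from. Searing seems an adequate safeguard, but a few seconds of heat may spare organisms deep in the coat. Your student therefore needs alcohol ahead of the flame to reduce carryover, and control joints to show what remains.

She should work in this order:

1. Let the kids thaw in the cold room, and sample limbs ahead of any internal examination.
2. Mark the two most diseased joints and an apparently healthy opposite one, if available. Always begin with the healthy one.
3. Remove bedding and dirt, then **disinfect the site with 70% alcohol**.
4. Wait for complete evaporation, and take the alcohol and used wipes off the bench.
5. **Apply a Bunsen flame for 2–4 seconds.**
6. Make the incision with a new sterile blade each time.
7. Pass the swab between the edges without contact and rub the synovial lining. Get it off to the laboratory in Amies medium the same day.
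8. Expose the whole joint and describe any changes.

For your ranking, tabulate the percentage of diseased joints and of controls yielding each species. Rely most on recognized pathogens that are clearly commoner in diseased joints and grow pure in moderate or large amounts. Request histology when unsure, since a kid with polyarthritis may have infection in its control joint.

The preparation rests on thin evidence from piglets, so have her monitor it from the first session. She should divide the number of mixed cultures by the number of joints swabbed, split by joint type and by diseased or control status. This is only an indirect measure of contamination, but persistently high values are a reason to consider aspiration immediately after euthanasia.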